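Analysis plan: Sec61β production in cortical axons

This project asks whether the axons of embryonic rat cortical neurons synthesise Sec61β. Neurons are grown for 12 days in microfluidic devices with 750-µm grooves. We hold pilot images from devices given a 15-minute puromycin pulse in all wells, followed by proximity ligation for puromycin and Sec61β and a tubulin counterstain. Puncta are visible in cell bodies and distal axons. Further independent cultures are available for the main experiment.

Such puncta arise when puromycin tags growing chains, whether in the axon or elsewhere. Somatic labelling alone can produce signal beyond 750-µm grooves within 15 minutes, so the pilot will be reported as having unresolved origin.

Each new culture will supply devices for axon-only puromycin (A), soma-only puromycin (S), and axon-only puromycin following axonal anisomycin (B). Treated compartments will hold less medium, pulses will be identical, and fixation will be immediate. We will image both compartments, requiring virtually no somatic signal in A and clear somatic signal in S.

The outcome will be puncta per tubulin-positive area, 100 to 300 µm past the grooves, with culture as the replicate. We will take A exceeding B as support for local synthesis, and A also exceeding S as stronger support. Specificity will require a decrease after 24 hours of axonal Sec61β siRNA.

Because little is known about how crossover varies between targets, we will report our own (S − B)/(A − B) and retest with a briefer pulse if it is large. S will not be subtracted from A.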